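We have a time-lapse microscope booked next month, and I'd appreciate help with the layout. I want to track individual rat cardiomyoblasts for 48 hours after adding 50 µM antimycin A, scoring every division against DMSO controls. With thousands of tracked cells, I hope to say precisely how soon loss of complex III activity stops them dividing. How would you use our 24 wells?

A quick analysis would give a very precise stopping time and credit it to complex III, when it could be peculiar to your vial. At this dose and duration, antimycin A arrests rat cardiomyoblasts with some lots and leaves division largely intact with others. Thousands of tracks from one stock still sample only one lot.

Use the plate to compare material. Buy four lots from different suppliers and give each four wells at 50 µM. Fill the remaining eight with four DMSO wells and four containing 10 µM rotenone as an arrest control. Seed everything from one suspension, use a single serum batch, and image it all in the same session.

Plot cumulative divisions for each lot, treating wells as replicates. Should the curves diverge, start by titrating the lots against oxygen consumption and testing myxothiazol, because the most common curve is not necessarily the true complex III response.

For next month's booking, plan on reporting four curves labelled by supplier and lot, with no pooled stopping time.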